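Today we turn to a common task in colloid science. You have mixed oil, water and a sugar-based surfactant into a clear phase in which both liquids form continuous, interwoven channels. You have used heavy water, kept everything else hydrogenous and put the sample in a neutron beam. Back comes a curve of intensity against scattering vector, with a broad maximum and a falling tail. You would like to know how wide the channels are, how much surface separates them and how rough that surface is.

Start with the maximum, because it deserves the most trust. A Teubner–Strey fit gives the period d, about twice the channel width, and the correlation length ξ, which multiple scattering can lower.

Now pin down the incoherent background independently. If you let it float, it can eat real signal. Subtract it and make a trial fit of the tail to I = Kq⁻⁴exp(−q²t²), where t is the roughness.

Why only a trial? That equation describes one blurred step from oil to water. Big hydrated sugar heads probably make a third level, and a thin layer scatters as q⁻². The extra intensity counteracts the damping, so you get too little roughness and too much surface from a handsome fit.

Here, then, is the step to remember. Plot q⁴exp(q²t²)I against q and demand a plateau beyond the peak. Nudge the background and t within reason. If a shoulder stays, the model is invalid, and shrinking your window merely conceals that. Deprotonated di-rhamnolipid without salt may offer no plateau anywhere.

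Next, integrate Q = ∫q²I dq, consistently across samples, and form S/V = πφ(1−φ)K/Q. Here φ is the oil's share of the combined oil and water volume. Test the answer with a = (d/2)(S/V)/[φ(1−φ)]. Bicontinuous structures should give about six or seven, and nine or ten suggests exaggerated area. Recalculating from K/(2πΔρ²) won't expose the bias, since K appears in both.

For a series at fixed φ, log d against log S/V should have slope −1. Leave strongly shouldered curves out of that line. Salted or lower-pH controls help with diagnosis, but their areas are their own.

Finally, report d and ξ. With a plateau, call S/V and t apparent, and never read small t as sharpness. Without one, give no t, and drop or flag S/V. You may offer 14φ(1−φ)/d as a model-dependent area. The headgroup picture remains untested, and contrast variation is how you would examine it.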